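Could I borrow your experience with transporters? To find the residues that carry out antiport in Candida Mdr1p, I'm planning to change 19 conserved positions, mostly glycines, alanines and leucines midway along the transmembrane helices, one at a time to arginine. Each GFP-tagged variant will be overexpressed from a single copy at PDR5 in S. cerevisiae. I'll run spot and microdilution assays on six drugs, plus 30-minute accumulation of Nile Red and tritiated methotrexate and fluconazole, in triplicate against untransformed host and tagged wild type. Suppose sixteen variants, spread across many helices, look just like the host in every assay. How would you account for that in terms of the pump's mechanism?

Sixteen inactive variants out of nineteen is about 84%, whereas proton coupling in this transporter family usually depends on a few protonatable residues. Glycine, alanine and leucine side chains cannot exchange protons. When conserved within helices, they commonly provide close packing, flexibility or a hydrophobic surface.

The main difficulty is the size of the substitution. Arginine occupies roughly 175 cubic ångströms, against 60 for glycine and 90 for alanine, so it cannot fit a tight helix contact. Leucine is similar in volume, but replacing it still puts a charge near the membrane's centre. The cost is roughly several kcal/mol, comparable to the margin that keeps many membrane proteins folded, and each 1.4 kcal/mol shifts a folding equilibrium about tenfold. Misinsertion, retention in the endoplasmic reticulum, degradation or jamming is therefore likely at many positions, regardless of their role in antiport.

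The assays cannot separate these outcomes. Six drugs and three accumulation substrates all depend on working pump being in the plasma membrane. Thirty-minute accumulation spans many transport cycles and reflects the balance of influx and total efflux, so a twentyfold loss of surface protein can resemble a twentyfold loss of turnover. Overall GFP brightness would not settle it, since retained protein and GFP released in the vacuole can still fluoresce.

The likeliest account is widespread structural disruption by arginine, and the result would not identify sixteen residues that carry out antiport. The GFP tag should first be used for confocal localization and immunoblotting of plasma membrane fractions. Variants that reach the surface normally may still be sterically jammed, so those positions need milder changes, such as glycine to alanine, alanine to serine and leucine to alanine. The search for coupling residues should concentrate on neutralizing membrane-embedded acidic and basic residues, then testing properly localized variants for substrate binding and drug-dependent proton movement.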